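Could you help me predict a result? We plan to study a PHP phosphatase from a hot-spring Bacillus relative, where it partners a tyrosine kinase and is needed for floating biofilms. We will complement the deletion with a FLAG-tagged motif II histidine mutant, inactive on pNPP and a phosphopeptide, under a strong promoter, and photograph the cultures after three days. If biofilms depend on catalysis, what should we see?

You are relying on a slightly altered protein to do nothing while it is plentiful and the output has days to build. Under those conditions, a small residue of function can resemble the full amount. Yeast colonies that strongly secrete a protein can stain fully even without their inducer, probably because low output accumulates and saturates the stain.

Your photographs could be just as undiscriminating. You may see good biofilms even if catalysis is essential, and mistake them for evidence of a structural role.

For your organism this is only a suspicion. In one related enzyme, however, mutating that predicted metal-binding histidine eliminates activity on pNPP and phosphopeptide but leaves endpoint activity on the partner kinase roughly normal. Protein contacts might compensate, or a slow enzyme might simply have time to finish.

Add an alanine mutant of the motif III catalytic arginine. Optimise pH, metal and temperature with wild type, then incubate both mutants with phosphorylated kinase for two hours and blot for phosphotyrosine and total kinase. Predict a loss of biofilm only for a mutant whose lane matches the no-enzyme control.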